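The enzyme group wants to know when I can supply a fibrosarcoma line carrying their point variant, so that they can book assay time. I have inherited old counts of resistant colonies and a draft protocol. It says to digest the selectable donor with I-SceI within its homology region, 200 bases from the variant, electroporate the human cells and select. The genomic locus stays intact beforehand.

I must deliver the donor circular, with nuclear-localized I-SceI to cut it inside the cells. Digesting first can lose roughly two thirds of the resistant colonies and may give no targeted clones, so the old counts cannot support a date. I will also move the cut about 1 kb from the variant, keeping homology on both sides, because nearby edits are usually lost. The evidence is narrow, so I will schedule recloning and a pilot, and book assays only after checking both junctions and sequencing the variant.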